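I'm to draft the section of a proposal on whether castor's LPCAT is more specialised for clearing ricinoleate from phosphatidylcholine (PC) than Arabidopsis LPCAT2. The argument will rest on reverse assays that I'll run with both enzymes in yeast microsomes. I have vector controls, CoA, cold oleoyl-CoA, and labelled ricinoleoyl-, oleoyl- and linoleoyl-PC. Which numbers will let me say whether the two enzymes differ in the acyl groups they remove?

Ricinoleoyl-PC in yeast microsomes is the combination that catches my eye. With LPCAT2, the ricinoleate that comes off is nearly all free acid, and cold oleoyl-CoA doesn't prevent that. Other plant LPCATs appear to give the same split, so I'll plan for it with castor too. Oleate and linoleate, by contrast, are recovered as acyl-CoA.

If I counted only acyl-CoA, I'd be comparing traces of the ricinoleate product. LPCAT2 would seem to avoid a group that it prefers, and any claim about castor's specialisation would rest on a false baseline.

I'll therefore work up both phases for every substrate. After extraction with acetic acid and chloroform/methanol, I'll separate the chloroform lipids by thin-layer chromatography and count each free acid. I'll wash the aqueous phase and protein with chloroform, saponify, acidify and extract, then separate and count those fatty acids.

Release is the sum of the two fractions minus the vector control's sum. Dividing by each enzyme's own oleate release will let me compare them despite different expression levels. The proposal gets built on those ratios.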